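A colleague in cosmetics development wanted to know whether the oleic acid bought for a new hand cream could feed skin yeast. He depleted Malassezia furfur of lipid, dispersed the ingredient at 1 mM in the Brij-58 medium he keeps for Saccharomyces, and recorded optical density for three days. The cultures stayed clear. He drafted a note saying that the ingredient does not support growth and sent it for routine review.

The note should be held back. Although Brij-58 serves Saccharomyces synthase mutants, starved M. furfur fails to grow in it even on usable fatty acids, and diluting the detergent is no remedy. He should repeat the assay with starved cells and 1 mM ingredient in 1% Tergitol NP-40 (not Nonidet P-40), where oleic acid supports efficient growth. Tergitol alone should give no growth, and adding palmitic acid provides a positive control. Since the evidence covers only one strain of this species, he should run those two controls in both detergents.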